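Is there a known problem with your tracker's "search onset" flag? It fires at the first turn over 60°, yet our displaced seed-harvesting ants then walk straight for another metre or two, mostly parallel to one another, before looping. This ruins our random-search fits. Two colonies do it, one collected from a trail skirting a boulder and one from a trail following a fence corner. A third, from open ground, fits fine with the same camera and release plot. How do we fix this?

My best bet is that the flag is catching a real turn that isn't the start of search. Both problem colonies came from bent trails, and parallel walks after the turn suggest that the ants are running the next leg of a remembered route. They can do this without pheromone or familiar views, probably by tracking the distance and direction they have walked. A 60° rule can't distinguish that from searching, but it would work for your open-ground colony if its trail is straight.

This may not hold in every species, so check it with your existing tracks. Measure each trail's homeward bearings and leg lengths from the capture point, and overlay them at the release point. Measure post-turn headings from each ant's turning point and run a Rayleigh test for each colony. Route memory predicts a turn to the same side as the real bend, followed by clustered headings whose mean has a 95% confidence interval covering the next leg's bearing. Judge by bearing, because the turn can come well short of the bend. If the ants instead aim at the fictive nest from wherever they turn, they may be switching from the trail direction to their remaining home vector.

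Less likely, these colonies have learned to follow edges and are steering by something near the plot. Release about ten ants from each at a second site with a different skyline, and see whether the headings change. Also catch ten that have already passed the bend on their way home, which should lose the extra leg if the bend is responsible.

For the fits, redefine onset as the start of sustained looping. I'd export the coordinates, resample at about 2 cm steps, and calculate straightness (net displacement divided by path length) over a sliding 50 cm window. Start with a threshold of 0.6, and reject any candidate followed directly by a metre of straight travel. Tune those values on about 20 tracks scored blind to colony, then apply one rule to all three, checking that the open-ground fits barely change. If it proves unreliable, score onset by hand.

Refit with the search origin moved to the new onset, and analyse the straight legs separately. If they match the trails, they could be a result in themselves.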